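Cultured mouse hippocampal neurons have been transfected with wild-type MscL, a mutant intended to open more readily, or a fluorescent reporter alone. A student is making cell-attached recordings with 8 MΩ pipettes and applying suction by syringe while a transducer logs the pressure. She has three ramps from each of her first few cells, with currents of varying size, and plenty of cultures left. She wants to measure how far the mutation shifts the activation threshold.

MscL senses bilayer tension. For an unsupported patch, τ = γ + rP/2, where γ is glass adhesion (1.6–3.7 mN/m), r is roughly the tip radius and P is suction (1 mmHg = 133 Pa).

Suppose the cytoskeleton shields the bilayer until suction reaches some high value. Any channel that would otherwise open below that value then first flickers near it, whatever its own sensitivity. These small bursts are partial responses. If repeated pulling loosens the support, opening pressure approaches 2(τ − γ)/r, with τ now the channel's own threshold. The resulting full responses are bigger and cleaner, with sharp closure on release.

It follows that trusting the first ramp and calling later changes drift could erase even a nearly twofold difference. Furthermore, if both variants give a fraction f of partial sweeps, pooling retains only about 1 − f of that difference. The procedure follows from this.

1. Keep pipettes matched, and fix ramp speed, rest time and a cycle cap in pilot recordings. Try about ten cycles, since no optimum is known.
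2. Pull through any flickers to about 150 mmHg, release and allow recovery. Repeat to obtain several full responses.
3. Classify waveforms blind to genotype and pressure, excluding sweeps that do not recover to baseline.
4. Record the pressure at the first evoked current or distinct slope change.
5. Average by class within patches, then compare full thresholds with one value per neuron.
6. Report partial thresholds, conversion cycles and the unconverted fraction too. Never fill a missing full value with a partial one.

The model predicts that full thresholds will settle with cycle number, that excised patches will match them and that equally stimulated reporter-only neurons will lack comparable currents. Test all three, because the mechanism is inferred from little evidence, and the pressure ceiling may itself compress partial thresholds. For questions about undisturbed neurons, early responses may be more relevant.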